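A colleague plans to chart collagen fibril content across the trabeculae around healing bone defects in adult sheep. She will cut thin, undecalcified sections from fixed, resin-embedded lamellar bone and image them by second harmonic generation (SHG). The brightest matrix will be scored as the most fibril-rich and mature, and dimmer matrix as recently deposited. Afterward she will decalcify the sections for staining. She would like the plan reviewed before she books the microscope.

Most people would begin by ranking the matrix by intensity, since collagen produces the signal. In this tissue, that ranking can come out backwards. Deep osteoid, the unmineralized layer lying against the bone, contains few fibrils but can be brighter than its densely fibrillar neighbor. Its signal most likely comes from collagen molecules that are already ordered. It also extends the SHG outline something like 8 µm beyond the mineral.

I would revise her plan as follows.

1. Image a few sections by SHG at fixed settings, avoiding saturation.
2. Before decalcifying, map their mineral with backscattered electrons or calcium mapping. Use those very sections, because structure changes from one cut to the next.
3. Register the images on internal landmarks. X-ray fluorescence offers iron for marrow and zinc for mineralized bone. Do not match outer edges, since osteoid does not show in high-energy backscatter.
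4. See whether SHG continues beyond the mineral. If so, try drawing the bone and osteoid labels from the mineral map.
5. Choose osteoid and bone regions with the same lamellar orientation, excluding the roughly 10 µm over which mineral rises. Calculate (osteoid − background)/(bone − background). She should expect brighter osteoid only if this exceeds one.
6. Rotate crossed polarizers to divide the osteoid. The deep layer has birefringent bands running into the bone lamellae, while the superficial layer has no birefringence.
7. Assess fibril content in the labeled regions by transmission electron microscopy.

I would change my mind about mapping every section if the pilot showed SHG and mineral ending together on the surfaces she intends to score. A ratio below one would not be enough, as dim osteoid still shifts the outline. She should book the paired imaging and electron microscopy, and postpone decalcification until the maps are saved.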